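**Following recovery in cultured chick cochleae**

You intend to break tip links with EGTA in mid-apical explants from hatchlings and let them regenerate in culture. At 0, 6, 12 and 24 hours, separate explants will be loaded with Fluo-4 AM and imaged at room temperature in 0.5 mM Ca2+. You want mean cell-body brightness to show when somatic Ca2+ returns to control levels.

The cell-body mean includes the punctate zone below the cuticular plate. That zone appears to remain bright without tip links, though the evidence is slim, amounting to example images and single-cell profiles. Including it could make damaged cells look closer to recovery than they are.

**Remedy:** Start with the lower half of the soma, where breakage before loading roughly halves fluorescence. Use non-saturating gain, and check bundle-to-base profiles in several cells at each time point to keep puncta out.

**Check:** Your time course loads after breakage, so reduced uptake could account for some dimming. Load spare, intact explants first, using 10 µM dye for 15 minutes and at least 15 minutes of washing. Image them, apply 5 mM EGTA in Ca2+-free solution for 5 minutes, restore normal Ca2+, and reimage the same cells. Compare upper, lower and whole soma with a sham.

**Action:** If neither half falls, examine transduction and loading before starting the series. If both fall equally, whole-soma values will serve. If the lower falls further, follow recovery there against time-matched controls.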